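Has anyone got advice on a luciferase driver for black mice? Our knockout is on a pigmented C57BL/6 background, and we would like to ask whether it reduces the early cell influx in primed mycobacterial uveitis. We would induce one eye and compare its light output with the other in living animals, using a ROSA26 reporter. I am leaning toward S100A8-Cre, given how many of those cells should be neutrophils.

Pilot LysM-Cre first. In albino mice with this disease, it gives a relative, broadly myeloid contrast peaking around day 2, while S100A8-Cre is unreliable in live imaging despite the neutrophils. That ranking still needs checking in pigmented animals.

Image several induced wild-type reporter mice and primed PBS shams at baseline and day 2, confirming uveitis by optical coherence tomography. Subtract the uninjected eye's flux from the injected eye's and divide by head fur flux. If that consistently exceeds baseline and sham values, adopt LysM-Cre. Otherwise, compare your genotypes by flow cytometry.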